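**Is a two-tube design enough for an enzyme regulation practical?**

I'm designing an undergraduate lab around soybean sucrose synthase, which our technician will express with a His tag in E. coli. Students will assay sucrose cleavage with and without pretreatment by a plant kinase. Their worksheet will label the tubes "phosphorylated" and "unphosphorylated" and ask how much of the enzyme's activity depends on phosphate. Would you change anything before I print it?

Add a phosphatase-treated tube and a rephosphorylated tube, and try the whole set before term. Your two tubes show what the kinase adds, but cannot show whether the starting activity already relies on phosphate. It does for the ubiquitin ligase SINA2, which leaves E. coli with Ser/Thr phosphate, presumably attached by the bacterium's kinases. You'll need to see whether sucrose synthase is another such case.

Set aside some enzyme as purified. Incubate another portion with lambda phosphatase for two hours at 30 °C, next to a mock lacking phosphatase. Repurify both to remove the phosphatase and keep the handling equal. Then give part of the stripped enzyme your kinase and ATP for an hour, with an inactive-kinase control. Have students assay equal amounts and compare their rates with phospho-Ser/Thr and His blots. If phospho-signal and rate go down together and come back together, they can conclude that phosphorylation supports activity.

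Relabel your original control "as purified". If phosphatase lowers either measurement relative to the mock, make the stripped enzyme the class baseline.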